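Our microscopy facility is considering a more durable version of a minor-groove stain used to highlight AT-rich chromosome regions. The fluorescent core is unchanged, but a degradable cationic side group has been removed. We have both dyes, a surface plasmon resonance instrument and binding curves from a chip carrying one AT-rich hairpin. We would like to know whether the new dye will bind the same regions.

For single-site binding, the equilibrium response is Rmax × c/(Kd + c), where c is dye concentration. Each curve thus describes one site, whereas preference requires two. Define it as P = ln[Kd(GC)/Kd(AT)], which is positive when AT is favored.

If binding energies add, P = S + A + B. Here S is the core's own preference, A is the side group's attraction to AT, and B is its penalty at GC. Deleting the group removes both A and B, leaving S. Expecting merely weaker selectivity assumes that S is positive, but it may be negative. The new dye would then favor regions the old one avoided.

To find out, immobilize matched single-site hairpins with one or two GC replacements at central and flanking positions. Titrate both dyes in the same buffer, including subsaturating concentrations, then fit Kd and rank hairpins for each dye. Confirm binding positions by footprinting, and require agreement at rejected sites too. Direct evidence for reversal is scarce and comes from crosslinking, so treat it as a possibility to test.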